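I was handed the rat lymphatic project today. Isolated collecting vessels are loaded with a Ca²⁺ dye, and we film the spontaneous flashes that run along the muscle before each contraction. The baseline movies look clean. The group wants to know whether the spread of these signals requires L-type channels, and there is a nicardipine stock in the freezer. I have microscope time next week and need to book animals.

My first thought is to add 1 µM nicardipine and watch. But what would I conclude? In mouse renal pelvis, that dose can leave wave frequency and spread intact while the same dose of isradipine makes waves undetectable. Survival might reflect Cav1.3, which is harder to block than Cav1.2. Disappearance might involve isradipine's action on T-type channels. The evidence is thin and may not transfer to rat lymphatics, but I haven't excluded either channel here.

Above all, then, I need several drugs over a range of doses. I'll run nicardipine, isradipine, TTA-A2 for selective T-type block, and vehicle on the same clock. Three rats per arm will give me a variance for planning the rest.

After baseline, I'll climb from 1 nM to 10 µM in factors of ten, with ten minutes to equilibrate before each five-minute movie. Any single-dose follow-up gets ten minutes untreated and twenty at 1 µM.

I'll score frequency and amplitude at both ends separately. A line along the vessel will give me a space-time map, from which I'll express each wave's travel as a percentage of the longest in that movie. Waves that fizzle out stay in, and I'll average within each rat. I also want diameter traces, since a vessel with no visible flashes might still twitch.

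If both dihydropyridines suppress waves below 1 µM, I can argue for L-type dependence. If isradipine alone does, I'll write "isradipine-sensitive" and list Cav1.3 block, T-type block, or both. A TTA-A2 effect would implicate T-type channels without telling me what isradipine hit.

If waves carry on, I still can't claim independence. Abolishing a 60 mM KCl response would show my stock works, but depolarised channels are easier to block. Naming a subtype would take cell-specific deletion or drug-insensitive mutants, and muscle fluorescence won't tell me which cells the drugs reached.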